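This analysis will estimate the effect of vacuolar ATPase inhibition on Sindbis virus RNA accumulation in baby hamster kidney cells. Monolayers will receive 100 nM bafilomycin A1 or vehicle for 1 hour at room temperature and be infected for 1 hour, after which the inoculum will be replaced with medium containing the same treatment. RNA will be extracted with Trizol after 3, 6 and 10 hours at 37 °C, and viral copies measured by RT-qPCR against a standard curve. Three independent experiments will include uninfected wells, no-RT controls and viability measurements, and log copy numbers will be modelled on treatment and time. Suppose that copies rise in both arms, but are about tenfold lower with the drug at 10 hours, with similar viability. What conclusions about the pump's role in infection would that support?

My first question is whether the drug could run short or act too slowly. A millilitre at 100 nM holds about 6 × 10¹³ molecules, or tens of millions per cell for roughly a million cells, far more than there are pumps. Bafilomycin inhibits at low nanomolar concentrations and reverses slowly, so an hour's pretreatment should be adequate even at room temperature, and the replacement medium maintains inhibition. This is also well below the micromolar range where it affects P-type ATPases.

Next I compare the timescales. Sindbis enters within minutes to tens of minutes, makes RNA within a few hours and releases progeny by roughly four to six hours. Ten hours can therefore include replication and, at low multiplicity, a second round of infection. A tenfold gap could arise from a tenth as many cells becoming infected, slower synthesis or reduced spread. With a rough doubling time of an hour, a delay of just over three hours would also produce it. Residual inoculum could mask early differences, but cannot explain rising copies, and similar viability makes cell loss an implausible explanation for a 90% deficit.

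I would conclude that vacuolar ATPase activity supports efficient Sindbis RNA accumulation in these cells, with inhibition lowering it about tenfold at ten hours. That fits a need for endosomal acidification during entry, but does not identify the affected step. Nor does the continuing rise prove pump-independent entry, since a small escaping fraction would amplify. To locate the effect, I would add the drug after entry or bypass entry by transfecting viral RNA.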